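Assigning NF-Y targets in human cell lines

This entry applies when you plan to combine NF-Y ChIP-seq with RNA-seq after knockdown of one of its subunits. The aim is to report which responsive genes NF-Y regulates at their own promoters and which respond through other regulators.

Treat NF-Y-dependent genes with a proximal motif as candidates even when they lack peaks.

1. Count the established targets recovered, because ChIP can miss occupied sites. NF-Y motifs can show footprints without peaks, though whether those footprints require NF-Y awaits confirmation.
2. Check another high-quality ChIP dataset before doing bench work, because it can supply most missing targets.
3. Retain candidates that are negative in both, because binding remains possible.
4. If established targets also stay missing, absence is weak evidence. Mutate the motif, or test for a footprint that knockdown removes, before reporting the gene as indirect.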